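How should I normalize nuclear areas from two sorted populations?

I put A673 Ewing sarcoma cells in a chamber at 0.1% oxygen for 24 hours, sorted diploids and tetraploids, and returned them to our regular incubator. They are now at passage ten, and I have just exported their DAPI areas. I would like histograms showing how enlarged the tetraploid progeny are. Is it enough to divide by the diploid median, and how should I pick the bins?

The choice of denominator matters most, and yours should come from diploids that never entered the chamber. A sort captures DNA content at that moment. After severe hypoxia, diploids can start with normal nuclei and enlarge over roughly six to ten passages, possibly through delayed cytokinesis failure. Never-hypoxic diploids are expected to stay put.

You may therefore have two enlarged, overlapping populations. Their ratio would be near one, although doubling nuclear volume at constant shape should give about 1.6 times the area. Here is how to handle it.

1. Sort diploids and tetraploids from both exposed and unexposed cultures. Use a cell cycle reporter, since tetraploid G1 and diploid G2/M cells contain the same amount of DNA.
2. Measure those four fractions and the parental line right after sorting, every few passages, and whenever you use them. If you need exposed cells that remain diploid, take them early and verify their ploidy.
3. Convert each area to log2(area / reference median), with unexposed diploids at the same passage as the reference. For your existing data, unexposed parental cells stained and imaged the same way are the fallback.
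4. Pick shared bins from the pooled values, allowing for large nuclei in both exposed fractions. Give each group's median ratio and its share above the reference's 95th percentile.
5. Make sure the reference holds steady over time. If the exposed fractions end up alike, their early measurements show which changed. Late overlap alone proves neither a bad sort nor tetraploid reversion.
6. Confirm ploidy with DNA cytometry or chromosome counts. Check starting purity and repeat the sort independently, because a few stray tetraploids could overgrow the diploids.

The evidence for this drift is thin and rests on nuclear areas in one line, so let your time course decide whether it occurs in your cultures. Similar sizes also do not establish similar karyotypes or behavior.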